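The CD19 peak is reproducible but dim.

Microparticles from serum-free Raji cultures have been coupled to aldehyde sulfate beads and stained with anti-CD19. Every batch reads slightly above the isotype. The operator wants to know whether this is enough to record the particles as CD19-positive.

Antibody can cling to CD19-free microparticles more than the isotype does, mimicking this result. Prepare particles identically from confirmed CD19-negative cells, such as T cells and monocytes, and stain equal amounts with the same antibody. Record a positive only if the Raji signal consistently exceeds theirs by more than negative preparations vary. Otherwise, record "no specific staining detected".

Also apply the antibody to blocked, empty beads, because blocking may leave binding to latex. If they keep fluorescing, try staining and washing particles before coupling. Retain the CD19-negative particles whichever order you use.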